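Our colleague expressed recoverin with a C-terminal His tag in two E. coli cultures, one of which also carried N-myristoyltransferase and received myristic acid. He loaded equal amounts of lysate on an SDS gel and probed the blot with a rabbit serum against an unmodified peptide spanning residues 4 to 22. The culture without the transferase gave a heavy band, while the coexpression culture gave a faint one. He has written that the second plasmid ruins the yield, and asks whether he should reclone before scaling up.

The usual reading takes band intensity as protein amount, which fails if the serum recognizes the two forms unequally. A faint coexpression band is just what he might see with an excellent yield, because serum against an unmodified N-terminal peptide can be nearly blind to myristoylated protein. The remaining signal could come from the few molecules that escaped modification.

Starting the immunogen beyond Gly2 is no guarantee, and neither is using a polyclonal serum or SDS. The antibodies may favor one epitope that the neighboring lipid covers or buries against the membrane. This mechanism is unproven, and the warning rests on a single antiserum, so he should test his own before recloning.

1. Purify recoverin from each culture through its tag to make standards.
2. Measure intact masses. The modified standard should be 210 Da heavier, with essentially no unmodified protein remaining.
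3. Blot serial dilutions of both standards beside the lysates. Probe with the serum and, as the reference, with anti-His.
4. Using only signals in the linear range, divide serum signal by His signal and normalize to the unmodified standard. Call the result r for the fully myristoylated standard and R for each lysate.
5. If r is near one, the serum measures total recoverin and the poor yield is real. If r is near zero, take the yield from anti-His and treat the serum as a reporter of unmodified protein.
6. When r is well below one, estimate the unmodified fraction as (R − r)/(1 − r). This assumes that signals add linearly, so verify it with known mixtures of the standards.

Palmitoylation controls are unnecessary in this bacterial system. A strong His band in the coexpression lane would remove the reason to reclone. If both antibodies give weak signals, he should examine loading, transfer and expression, since faintness alone cannot establish myristoylation.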